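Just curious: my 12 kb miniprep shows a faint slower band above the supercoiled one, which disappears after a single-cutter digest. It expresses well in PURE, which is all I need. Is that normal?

Yes, that's completely normal, and you can keep using the prep as it is. The faint band is most likely nicked, open-circular plasmid. A single break in one strand lets the supercoils relax, and the floppier circle moves more slowly through agarose. Nearly every miniprep contains some, and a 12 kb plasmid picks up nicks more easily than a small one.

It could also be a little supercoiled dimer, formed when two copies recombine in the cell. A single cutter turns both forms into the same 12 kb linear molecule, which is why the extra band disappears. That result is reassuring in itself, because it shows the band is another form of your plasmid.

Neither form matters for your purpose. T7 RNA polymerase transcribes supercoiled, relaxed and linear templates, and your good expression is the test that counts. If you ever compare preps on a gel, use the digested samples, since uncut circles don't run true to a linear ladder.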